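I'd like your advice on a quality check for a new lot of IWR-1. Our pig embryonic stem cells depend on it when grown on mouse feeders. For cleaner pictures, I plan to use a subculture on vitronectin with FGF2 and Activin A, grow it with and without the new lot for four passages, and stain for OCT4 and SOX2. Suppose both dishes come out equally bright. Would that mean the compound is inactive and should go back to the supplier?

Challenge the cells with a WNT activator before rejecting the lot. Two bright dishes would show that the cells kept their markers without IWR-1, which tells you nothing about its potency.

Established, primed bovine cells can behave this way: they need the inhibitor on feeders, yet can do without it for four to five passages on vitronectin with FGF2 and Activin A. Labs don't all find this, so treat it as a possibility to check in your pig line.

Split adapted cells four ways, giving them 2.5 µM of the new IWR-1, 3 µM CHIR99021, both or neither. Follow growth for four to five passages, then stain. If CHIR99021 removes the markers and IWR-1 preserves them, the lot works. If both CHIR99021 dishes lose them, repeat alongside a trusted lot. If neither does, run your potency check on feeders, where you know the line needs the inhibitor.

Accept the lot if it protects the markers, and keep IWR-1 in your feeder-free medium if omission alone reduces growth or either stain.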